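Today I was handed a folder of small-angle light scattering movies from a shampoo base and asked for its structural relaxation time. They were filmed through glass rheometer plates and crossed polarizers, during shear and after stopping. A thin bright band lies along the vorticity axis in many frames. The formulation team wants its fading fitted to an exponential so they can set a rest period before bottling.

I need to know where that band originates before timing it. Glass or optics can produce one even through crossed polarizers, so apparent fading could just mean that the plate stopped on a clearer patch. I will record sample-free frames at matching settings and several lower plate rotations, since one position could look deceptively clean. If bands appear, I will clean, remeasure, and mask persistent artifacts consistently before extracting azimuthal intensities. I will fit the band itself only if every blank lacks it and it responds reproducibly to shear after cleaning and reloading.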